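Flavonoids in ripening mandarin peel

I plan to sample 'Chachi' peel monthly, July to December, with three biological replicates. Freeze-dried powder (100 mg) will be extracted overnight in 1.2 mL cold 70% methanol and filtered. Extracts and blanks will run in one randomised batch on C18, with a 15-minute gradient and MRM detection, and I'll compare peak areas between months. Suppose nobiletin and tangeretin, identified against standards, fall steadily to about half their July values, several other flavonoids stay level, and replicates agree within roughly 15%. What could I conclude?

A twofold fall is large compared with replicate variation of roughly 15%, and it proceeds steadily across six harvests. Instrument drift could imitate such a trend if the samples were injected in calendar order, but yours are randomised within one batch, so drift would add scatter without tracking harvest month. The close replicates indicate that this scatter is modest, and the flavonoids that stay level argue against a general loss of sensitivity or extraction efficiency. Drift does not explain the pattern.

Both compounds are identified against standards, and equal masses of dried peel are extracted in the same way, so comparing each compound's peak area between months gives a sound relative measure.

You could conclude that nobiletin and tangeretin per gram of dry 'Chachi' peel decline progressively during ripening, reaching about half their July levels by December, while several other flavonoids remain stable. The change is selective, and early-picked peel is about twice as rich in these two polymethoxyflavones by dry weight.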